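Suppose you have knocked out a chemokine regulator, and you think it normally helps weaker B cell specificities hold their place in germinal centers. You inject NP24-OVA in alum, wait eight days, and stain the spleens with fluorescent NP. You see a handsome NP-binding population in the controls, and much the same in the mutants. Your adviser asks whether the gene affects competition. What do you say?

Plots like these arise easily when a carrier is crowded with hapten. Avidity hands NP the contest in both genotypes, so your phenotype has nowhere to show. Giving chimeras that antigen won't rescue you.

Make it a closer race. Try about three NP per OVA and about nine, checking in normal mice that both populations appear and the winner switches. Stain for NP and OVA, and divide the expected winner by the loser in each animal. If you're right, mutants should tilt further toward OVA at three and further toward NP at nine.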